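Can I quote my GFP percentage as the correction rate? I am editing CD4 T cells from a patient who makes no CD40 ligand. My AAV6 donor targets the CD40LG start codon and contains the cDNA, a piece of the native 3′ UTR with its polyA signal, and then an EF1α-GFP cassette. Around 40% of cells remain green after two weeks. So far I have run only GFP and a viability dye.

Not yet. Your GFP has its own promoter, so it shines whether or not CD40LG is transcribed. A downstream promoter may also suppress the native one, even across a polyA signal, and the true rate could be close to zero. Evidence for this is thin and such donors work at some loci, so measure it.

Activate the cells, since CD40 ligand is inducible, and stain for it. Include healthy, unedited and donor-only cells. Subtract background from the ligand-positive fraction and divide by the GFP-positive fraction. You want a ratio near one and staining as bright as in healthy cells.

If the ratio is low, measure integration by junction ddPCR with one primer outside the homology arm. Frequent correct integration without protein means you need a new donor, and neither sorting nor swapping the polyA is likely to rescue it. Remove the internal promoter and the cDNA's stop codon, and use cDNA, P2A, GFP, WPRE and polyA. GFP then shares the cDNA's transcript, so read it after activation and repeat the staining check.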